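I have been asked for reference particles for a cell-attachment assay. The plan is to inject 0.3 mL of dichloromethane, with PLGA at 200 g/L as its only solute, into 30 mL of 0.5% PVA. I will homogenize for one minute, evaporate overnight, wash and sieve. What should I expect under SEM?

So little oil means forceful solvent extraction, and the most forceful route often gives a poorer product. Lung organoids pressed hardest to differentiate can, for unknown reasons, be difficult to recover as living cells.

The version I know in particles concerns 80/20 PLGA/PVP. Staying below solvent saturation, at 1% oil, leaves submicron pores, while 2–2.5% gives micron-scale ones and 3% loses them again. That window describes holes left by a leachable second polymer, perhaps reflecting how long its domains have to grow or escape.

My oil contains only PLGA. With no PVP, there are no such domains to enlarge or lose. I expect ordinary, essentially solid spheres without leached pores. I will keep the 0.3 mL, follow the plan unchanged, and take the routine images.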